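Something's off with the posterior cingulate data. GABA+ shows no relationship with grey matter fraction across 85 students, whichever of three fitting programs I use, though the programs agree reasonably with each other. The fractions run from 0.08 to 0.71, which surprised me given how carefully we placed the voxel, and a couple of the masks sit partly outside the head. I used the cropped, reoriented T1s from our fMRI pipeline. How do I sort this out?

Your masks are almost certainly misregistered. Cropping or reorienting can break the T1's link to the scanner coordinates that locate the voxel.

1. Reconvert the original T1 DICOMs from the MRS session with dcm2niix, without cropping.
2. Rerun coregistration and segmentation, starting with the two worst cases as a quick test.
3. Redo all 85, checking overlays against any placement screenshots. Expect grey matter fractions clustered around 0.5 to 0.7.
4. For remaining failures, check for mismatched participants or sessions, or movement between scans.
5. Recompute all tissue-corrected values.

If the originals are gone, apply the pipeline's saved transforms to masks built in scanner space.

Retest using GABA+ corrected for CSF only. The relationship may still be weak, because consistent placement leaves little variation in grey matter.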